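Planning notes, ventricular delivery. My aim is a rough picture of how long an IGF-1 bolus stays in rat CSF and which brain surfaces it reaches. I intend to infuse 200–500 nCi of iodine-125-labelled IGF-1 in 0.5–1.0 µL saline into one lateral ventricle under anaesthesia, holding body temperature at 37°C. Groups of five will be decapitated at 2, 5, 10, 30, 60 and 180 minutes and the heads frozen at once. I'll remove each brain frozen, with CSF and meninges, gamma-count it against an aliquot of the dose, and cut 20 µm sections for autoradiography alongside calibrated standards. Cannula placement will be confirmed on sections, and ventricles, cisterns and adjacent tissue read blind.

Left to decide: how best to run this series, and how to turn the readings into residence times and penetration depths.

If this series misled you despite good placements and standards, one explanation would be that you had followed iodine detached from IGF-1. Breakdown would have to rival CSF clearance, however, and CSF has little proteolytic activity while flow empties the ventricle within minutes. With clean starting tracer, early readings should be sound. Late tissue label is less certain.

Another unseen step is diffusion while the head freezes. An extra minute allows roughly 0.1 mm of spread, which matters for the earliest depths but hardly alters which surfaces are reached.

Go ahead as planned. Check the dose by TCA precipitation, and ideally CSF from a few additional animals. Infuse over about a minute, leave the cannula in place, standardise freezing and dry sections rapidly. Add an immediately frozen group to define 100% recovery in the same counting geometry.

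Plot the fraction remaining against time and report the time to half, calling this intracranial retention because it includes tissue. Get CSF half-times separately from calibrated ventricular and cisternal readings, fitting after each peak. For penetration, report where perpendicular profiles fall to 50% and 10% of the tissue-edge value. Expect rapid ventricular clearance, slower cisternal clearance and penetration mostly within about a millimetre.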